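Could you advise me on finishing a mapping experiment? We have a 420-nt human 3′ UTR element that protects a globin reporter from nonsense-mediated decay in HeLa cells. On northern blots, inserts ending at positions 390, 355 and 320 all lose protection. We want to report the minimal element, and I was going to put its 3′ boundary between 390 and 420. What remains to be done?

Blots like yours result either from losing essential sequence or from leaving a disruptive remnant, perhaps half of an unneeded hairpin. All three inserts could carry one, so shorter inserts might work.

Model the fold and remove whole domains, with several endpoints 5–10 nt apart just past each inner edge. If the model is poor, continue below 320 in 20–25 nt steps. Compute (construct − no element)/(full length − no element), judging activity against control scatter.

Above all, assign the boundary from the shortest insert that reliably protects, preferably with active neighbors, regardless of longer failures. Finish only once deeper cuts, including deletion of the next domain, remain dead. How often protection returns is unknown, and if it never does, your proposed boundary is right.

Then combine this trim with your best 5′ trim. Depleting UPF1 should raise the unprotected reporter without raising the protected one. Afterward, compare internal deletions with equal-length scrambles and with padding at either end to detect spacing requirements. Test core and parent at another site before calling the core portable.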